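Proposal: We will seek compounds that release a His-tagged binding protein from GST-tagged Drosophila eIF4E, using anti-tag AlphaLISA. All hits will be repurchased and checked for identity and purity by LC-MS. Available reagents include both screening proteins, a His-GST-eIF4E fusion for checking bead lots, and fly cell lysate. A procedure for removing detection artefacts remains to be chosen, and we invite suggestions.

Review: Degraded library stocks would be the standard objection, but repurchase and LC-MS answer it. My concern is that the handiest counter-screen reagent incorporates the target. A control of that design offers real ligands their binding site, so it may respond to success as well as to interference.

The eIF4E fusion is such a reagent. Dual-tagged targets can be inhibited by true binders in HTRF, perhaps through changes in the association of GST dimers. It is untested here, but using the fusion as the sole filter could eliminate the eIF4E ligands you want.

Please state that activity on the fusion alone will not count as proof of an artefact, and that such hits will be retained pending a tag-only test. Make His-GST, match the fusion's signal to the primary assay, and run both controls at one concentration with identical beads and buffer. Reject compounds whose His-GST and primary potencies are comparable. For those leaving His-GST flat, budget for direct binding measurements on eIF4E without GST.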